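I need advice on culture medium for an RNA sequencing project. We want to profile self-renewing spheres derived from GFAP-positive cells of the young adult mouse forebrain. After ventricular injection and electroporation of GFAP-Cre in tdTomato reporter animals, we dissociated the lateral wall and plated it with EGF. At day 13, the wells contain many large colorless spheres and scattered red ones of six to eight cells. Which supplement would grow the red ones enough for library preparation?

The telling detail is that the red objects have only six to eight cells while their unlabeled neighbors are large. Your medium works. Electroporation from the adult ventricle targets mainly cells in the ependymal layer, which stall at about this size, and leaves the true sphere founders essentially untouched. Do not expect FGF2, LIF or longer feeding to rescue them. Most will disappear by day 28, and pooling them now would give you the transcriptome of the wrong population.

To get the right material, induce GFAP-CreERT2 reporter mice with tamoxifen. The inherited driver needs no access from the ventricle, although it also marks deeper astrocytes. Begin with roughly three animals and define a full-sized sphere before picking any. Passage red spheres to establish self-renewal, then collect for RNA. For the main harvest, divide the number of spheres your libraries require by the pilot's full-sized red spheres per mouse.

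Evidence for this behavior is limited to a single electroporation protocol, so replate your current red clusters as a cheap check. Expect to lose them while the colorless spheres regrow.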